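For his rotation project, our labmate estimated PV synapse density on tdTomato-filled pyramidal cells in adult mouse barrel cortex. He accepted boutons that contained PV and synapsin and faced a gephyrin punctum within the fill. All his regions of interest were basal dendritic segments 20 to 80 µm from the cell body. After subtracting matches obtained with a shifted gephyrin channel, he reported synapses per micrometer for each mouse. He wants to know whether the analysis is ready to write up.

The analysis is sound. A gephyrin requirement becomes a real problem when PV synapses on cell bodies are counted or compared with those on dendrites. The scaffold escapes detection considerably more often at somatic synapses, making the soma appear less innervated than it is.

Every segment in this dataset is dendritic, so that imbalance never enters the result. Gephyrin marks the large majority of dendritic PV synapses and remains a reasonable choice for this purpose. There is no need to restain with a receptor antibody or to calibrate two compartments.

His other choices address the ordinary risks. Synapsin helps distinguish terminals from passing axons, locating the punctum within the fill ties it to the right neuron, and the shifted channel accounts for coincidence. As with any punctum count, he should confirm that modest threshold changes leave the conclusion intact.

He can write it up as the density of gephyrin-positive PV synapses on basal dendrites, keeping the mouse as the unit of replication and noting that this slightly undercounts all PV synapses there.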